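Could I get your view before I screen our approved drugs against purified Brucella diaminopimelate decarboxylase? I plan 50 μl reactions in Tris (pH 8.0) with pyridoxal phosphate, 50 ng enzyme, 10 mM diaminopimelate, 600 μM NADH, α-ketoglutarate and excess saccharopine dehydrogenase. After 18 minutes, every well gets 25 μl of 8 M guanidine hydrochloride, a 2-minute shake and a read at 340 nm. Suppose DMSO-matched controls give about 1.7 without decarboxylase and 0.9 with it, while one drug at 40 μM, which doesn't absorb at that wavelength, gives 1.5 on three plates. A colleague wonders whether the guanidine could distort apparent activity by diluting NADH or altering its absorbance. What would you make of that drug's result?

Could the guanidine be responsible? It dilutes NADH to two-thirds, but the liquid gets correspondingly deeper, so absorbance read vertically barely changes. Any small spectral effect is shared by drug wells and both controls, which all end up at about 2.7 M guanidine, so it cancels in the comparison. That leaves a fall of 0.8 with DMSO and only 0.2 with drug, repeated on three plates. As with any coupled-assay hit, follow up with a dose-response curve and a test against the dehydrogenase alone, supplying lysine, to assign the target. I'd call this a real hit, with about 75% inhibition of the coupled reaction at 40 μM.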